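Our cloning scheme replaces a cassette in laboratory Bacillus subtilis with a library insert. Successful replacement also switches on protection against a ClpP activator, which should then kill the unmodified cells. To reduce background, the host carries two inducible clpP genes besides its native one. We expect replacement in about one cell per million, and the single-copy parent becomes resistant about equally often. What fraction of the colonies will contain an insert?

All three genes feed one pool of subunits, which assemble into seven-membered rings. Suppose one gene acquires an ordinary missense change that prevents rings from pairing, and supplies a share q of that pool.

If mixing is random and one bad subunit spoils a ring, the intact fraction is (1 − q)⁷. At q = 2/3, this is below 0.1%. The model is idealized, but it shows why one mutation can suffice.

The relevant q is the share during drug exposure. Induction can push the native share near one, so native mutations give strong resistance and added-copy mutations give weaker resistance.

Single mutations are thus alternative routes, and their frequencies add: f ≈ f₁ + f₂ + f₃, counting only mutations protective at the chosen dose. Multiplying would wrongly promise no background, when f may equal the parent's value.

With replacement frequency r, the insert-bearing fraction is about r/(r + f). Plan for only half the colonies to carry inserts. Because supporting evidence is sparse, measure f on untransformed host before building the library.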